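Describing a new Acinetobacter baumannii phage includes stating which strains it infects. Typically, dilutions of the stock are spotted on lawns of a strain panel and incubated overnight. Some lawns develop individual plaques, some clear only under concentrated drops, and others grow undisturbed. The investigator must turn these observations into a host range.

Most people would repeat the plaque-free plates or run growth curves. Both can miss a phage that replicates in broth. Instead, add about 10^4 PFU/ml to a freshly diluted culture of each doubtful strain and grow it for three days with daily 1:100 transfers. Titre filtered samples on a different strain that gives countable plaques. Dilution alone leaves about 1 PFU/ml, so sustained titres far above this demonstrate replication, provided the final phage-only and bacteria-only controls are blank. Report "no infection detected" only when the phage disappears yet flourishes on a known host.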